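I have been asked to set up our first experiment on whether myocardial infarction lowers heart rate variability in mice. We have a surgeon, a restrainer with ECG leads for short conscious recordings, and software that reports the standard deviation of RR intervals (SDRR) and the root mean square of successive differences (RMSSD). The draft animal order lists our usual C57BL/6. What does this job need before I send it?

It needs variability to lose. Restrained C57BL/6 mice have so little that even large infarcts may barely move either readout. C57BL/6 × 129 F1 hybrids start three to four times higher and can drop by 60–80%, so I will order those, allowing for about half dying after infarction. Results differ between laboratories, so before any surgery I will record both backgrounds for ten minutes in our own restrainer. If the hybrids are severalfold higher, I will size the groups from their spread, assuming a more modest drop.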